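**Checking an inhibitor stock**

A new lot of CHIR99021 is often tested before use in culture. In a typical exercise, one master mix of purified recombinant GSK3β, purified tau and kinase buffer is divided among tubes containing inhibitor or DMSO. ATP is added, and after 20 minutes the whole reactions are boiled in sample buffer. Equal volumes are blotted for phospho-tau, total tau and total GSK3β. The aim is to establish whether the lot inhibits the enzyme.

When living cells spend a day or so in CHIR99021, their GSK3β content can decline, and equal kinase bands become an unsafe requirement. These tubes, however, contain a fixed quantity of purified enzyme from one mix, with no cellular machinery to make or remove it. Total GSK3β should match across lanes, and the ordinary analysis applies.

First confirm that the GSK3β and total tau signals lie within the linear range and agree among tubes as closely as replicate DMSO reactions do. Next divide phospho-tau by total tau in each lane. The relative phosphorylation is this value with inhibitor divided by the value with DMSO. Include a reaction without ATP to establish background. A reduction beyond replicate variation shows that the lot inhibits the kinase.

A weak GSK3β band in this assay points to a technical fault, such as poor pipetting, adsorption to the tube or uneven transfer. Repeat that reaction, because a shortage of enzyme would also reduce phospho-tau and could be mistaken for inhibition.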